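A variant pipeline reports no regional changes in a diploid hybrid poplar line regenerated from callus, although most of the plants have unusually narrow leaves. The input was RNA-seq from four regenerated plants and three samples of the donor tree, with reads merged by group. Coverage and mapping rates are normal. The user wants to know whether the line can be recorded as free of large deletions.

Empty reports like this can arise when regenerated plants carry different deletions, or mixtures of deleted and intact cells. Merging lets intact material supply the missing alleles. In a diploid, an equal mixture gives a fraction near 1/4 when deleted and intact samples contribute equal reads, and this passes as heterozygous. Requiring all plants to agree can likewise remove even the predominant deletion.

Rerun the four plants individually. Use sites heterozygous in every donor sample, with depth above 10 and more than five reads per allele. At well-covered sites, look for complete or partial loss running through consecutive genes, using donor-to-donor comparisons as background. Retain regions found in a single plant, and reserve the agreement filter for point markers.

If a region appears, sequence two of its sites in genomic DNA to exclude expression bias, and verify copy number by DNA depth. Survey dozens of plants and several organs, with donor controls, to establish prevalence and chimerism.

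If nothing appears, record only that no loss was detected in the expressed, heterozygous regions of these samples.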